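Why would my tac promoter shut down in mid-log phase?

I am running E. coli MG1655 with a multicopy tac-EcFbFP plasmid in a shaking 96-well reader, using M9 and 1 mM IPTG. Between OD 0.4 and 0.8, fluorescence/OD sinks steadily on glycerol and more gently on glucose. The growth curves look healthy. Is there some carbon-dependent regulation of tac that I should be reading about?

Best answer: Test the reporter before looking for a regulator. EcFbFP and PpFbFP can produce just this pattern when highly expressed in minimal medium, even with unchanging promoter activity. Protein breakdown explains some of it. Synthesis might also outpace the flavin supply, leaving new molecules dark, but that has not been proved.

The decisive move is to swap in iLOV and, separately, YFP, leaving tac, the backbone and MG1655 unchanged. Don't bother adding a degradation tag, and don't be swayed by EcFbFP's good properties as a purified protein. Put all three strains and an empty-vector strain on one well-aerated plate, since YFP needs oxygen. Use both carbon sources with 0.01, 0.1, 1 and 10 mM IPTG.

Measure EcFbFP and iLOV with 450 nm excitation and 495 nm emission, and YFP at its own settings. Compute c = (F/OD of the sample) − (F/OD of empty vector). You need that subtraction because iLOV is around eight times dimmer than EGFP.

For each well, confirm where ln(OD) is linear and take its slope, μ. Compare μ across strains for burden, remembering that healthy growth does not clear EcFbFP. Then regress ln(c) on time to get s, giving net fluorescence production of c(μ + s). If s is about zero, you have steady state. If it is about −μ, the signal halves each doubling with no net replacement. A faster fall means that signal is also being lost.

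If YFP sinks too, start reading about regulation. If it doesn't, run a Western with equal biomass from three log-phase samples. Weakening bands suggest breakdown or less synthesis, and unchanged bands suggest protein lacking flavin. Continue with whichever reporter and medium track YFP.

The supporting evidence is limited to short runs in one strain, and EcFbFP can follow mRNA well in rich medium. Any anaerobic use of iLOV needs its own mRNA check.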